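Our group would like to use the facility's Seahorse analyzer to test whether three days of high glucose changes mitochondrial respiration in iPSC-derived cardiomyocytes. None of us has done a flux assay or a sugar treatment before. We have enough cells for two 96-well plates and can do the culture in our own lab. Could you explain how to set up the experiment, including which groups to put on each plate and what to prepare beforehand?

I'd run three groups on both plates: normal glucose (5.5 mM), high glucose (25 mM) and an osmotic control (5.5 mM glucose plus 19.5 mM mannitol). Use the first plate as a pilot for cell density and FCCP dose, and the second for the comparison, with about 30 wells per group distributed across the plate. Check your medium first, because standard RPMI contains 11 mM glucose and DMEM often 25 mM. Start from a glucose-free base and keep supplements identical, including the insulin in B-27.

Seed into Seahorse plates coated with Matrigel or fibronectin, leaving the four corners as cell-free blanks. For the pilot, try 10,000, 20,000 and 40,000 cells per well against 0.5, 1 and 2 µM FCCP. Allow about a week for recovery and steady beating, with the last few days in 5.5 mM glucose. Then treat for 72 hours, feeding daily so the controls don't run out of sugar. Seed plate two once you have the pilot results.

The day before each run, hydrate the sensor cartridge at 37 °C without CO2 and have the analyzer warming. On the day, wash into XF medium at pH 7.4 with 5.5 mM glucose, 1 mM pyruvate and 2 mM glutamine for all groups, so you measure lasting changes. Leave 180 µL per well and incubate for 45 to 60 minutes without CO2. Wash gently, as beating monolayers peel easily.

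Use the Mito Stress Test kit, taking three readings at baseline and after each injection: oligomycin (1.5 µM final), FCCP, then rotenone plus antimycin A (0.5 µM each). This gives basal, ATP-linked and maximal respiration in about 90 minutes. Choose the density giving an even monolayer and the lowest FCCP dose giving peak respiration, and have Hoechst ready to normalize to nuclear counts.

Wells are technical replicates, so plan on three independent differentiations for publication. When booking, confirm with us who supplies the plates, cartridges and reagents.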